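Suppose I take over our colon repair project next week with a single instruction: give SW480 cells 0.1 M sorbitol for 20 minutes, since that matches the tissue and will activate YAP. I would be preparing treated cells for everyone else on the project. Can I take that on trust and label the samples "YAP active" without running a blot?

I can trust the choice of dose, but the label needs evidence. Mouse colon contents rise by about the equivalent of 0.1 M sorbitol early in repair. That much strips some phosphorylation from YAP in HeLa cells in 20 minutes, with OXSR1 required, whereas 0.4 M adds phosphorylation in HEK293T cells. In SW480 cells, 0.1 M raises active RhoB and F-actin at one hour, which is encouraging but is a different readout at a different time.

What settles it for me is that the YAP results aren't the same in every lab. My serum and plating density will affect baseline phosphorylation, and that might decide which way it moves.

So I'll seed one batch evenly, keep the serum identical, and apply 0, 0.1, 0.2 and 0.4 M for 20 minutes. I'll blot phospho-S127 alongside total YAP and run CYR61 and CTGF qPCR on sister wells. I'm keeping 0.1 M for the project, and I'll write "YAP active" only once I see phosphorylation fall and the targets rise.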